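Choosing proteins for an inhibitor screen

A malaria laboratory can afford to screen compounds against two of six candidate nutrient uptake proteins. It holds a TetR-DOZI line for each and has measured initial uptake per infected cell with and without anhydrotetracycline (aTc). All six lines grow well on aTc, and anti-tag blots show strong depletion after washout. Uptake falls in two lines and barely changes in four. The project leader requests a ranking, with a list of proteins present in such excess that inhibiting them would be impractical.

The ranking requires each line's activity relative to the unmodified parent. A line on aTc may already transport poorly because of its tag, incomplete restoration of translation or drug selection. Any defect common to both arms cancels from their ratio. Ranking by the response to washout could therefore discard a protein so important that modifying its gene had already removed much of the uptake.

Begin by assaying the parent beside every line, with and without aTc, at matched stages. If blasticidin S was used, allow about four weeks without it, because it can suppress host-cell permeability. With P as initial uptake per cell, calculate these ratios in order:

B = P(line, +aTc)/P(parent, +aTc)

W = P(line, −aTc)/P(line, +aTc)

Provided aTc does not affect the parent, B × W is the fraction of normal uptake remaining. Tabulate all three with confidence intervals. Compare protein abundance using antibodies against the native proteins, since the parent has no tag.

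Then sort the candidates. Where B is near one, W can be used for ranking. Where both are near one, residual protein may suffice, or the protein may be redundant or uninvolved. Where B is low and W is near one, the line is impaired and further depletion has no detectable effect. Such a candidate must stay off the list of proteins in excess.

A low B does not by itself earn a place in the screen. Investigate it with independent clones, a tag-only control and aTc titration, remembering that toxicity limits the dose and that failed rescue is inconclusive. Resolve flat results with a knockout, inducible if necessary, and check paralogue expression. If an allele-specific inhibitor exists, retained sensitivity after depletion indicates that residual protein still contributes.

Growth in rich medium cannot replace these measurements, because it can stay normal with more than half of permeability gone. How often lines start out impaired is unknown, so check all six.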